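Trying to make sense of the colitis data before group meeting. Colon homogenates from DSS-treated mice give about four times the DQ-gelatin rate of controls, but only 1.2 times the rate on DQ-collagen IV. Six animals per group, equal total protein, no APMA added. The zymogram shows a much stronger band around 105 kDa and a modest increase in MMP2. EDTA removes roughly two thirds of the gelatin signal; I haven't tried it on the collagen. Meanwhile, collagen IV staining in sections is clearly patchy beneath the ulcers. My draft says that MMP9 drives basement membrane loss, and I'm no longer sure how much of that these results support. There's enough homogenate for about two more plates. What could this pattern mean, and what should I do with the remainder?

Your results support increased gelatinolytic activity and probably more MMP9, but they don't show that MMP9 drives basement membrane loss. The 105 kDa band fits mouse proMMP9, likely from infiltrating neutrophils, and zymography reveals even latent or TIMP-bound enzyme. The mismatch could come from the substrate: DQ-collagen IV is human collagen, which mouse MMP9 may barely cleave despite digesting gelatin. The 1.2-fold result therefore can't tell you whether MMP9 attacks the mouse's own basement membrane. Homogenising also dilutes activity confined to ulcers, and the EDTA-resistant third could be neutrophil serine proteases.

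Use plate one for all twelve animals on DQ-gelatin, comparing vehicle, 10 mM EDTA, 1 mM AEBSF and an MMP9-selective inhibitor or blocking antibody validated in mouse. That fills 48 wells, so use 384-well format or pool for the inhibitors if you want duplicates, leaving room for blanks and activated mouse MMP9. The collagen limitation isn't firmly established, so check activated mouse and human MMP9 at 1 nM on both substrates before spending more homogenate on collagen.

On plate two, compare samples on gelatin with and without 1 mM APMA pretreatment, again with MMP9 blockade. A large, blockable increase indicates a latent pool. Keep a little for an MMP9 western.

For group meeting, say: "DSS colitis is associated with increased gelatinolytic activity, largely metal-dependent, a stronger band consistent with proMMP9, and focal loss of collagen IV staining." In situ zymography with DQ-gelatin beside collagen IV staining would test whether activity and damage coincide, while causation needs MMP9 inhibition or knockout in vivo.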